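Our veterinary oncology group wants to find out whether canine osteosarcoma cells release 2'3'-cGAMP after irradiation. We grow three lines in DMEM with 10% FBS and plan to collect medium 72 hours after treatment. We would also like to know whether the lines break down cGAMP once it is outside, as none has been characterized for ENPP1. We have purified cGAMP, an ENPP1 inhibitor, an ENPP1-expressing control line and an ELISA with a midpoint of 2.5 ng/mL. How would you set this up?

Change the serum before anything else. Your usual FBS contains soluble ENPP1, so it would erase released cGAMP and make even inactive lines seem to degrade it. Use 10% charcoal-stripped FBS. Although the process targets small lipophilic molecules, the resulting serum can lack cGAMP-hydrolyzing activity. You can then keep the cells fed without adding an inhibitor throughout, which would hide their own ENPP1.

Measure degradation first.

1. Seed the three lines and your positive control. Once they attach, wash thoroughly and switch to the stripped-serum medium. Put the same medium in empty wells.
2. Give a duplicate set the inhibitor and wait 30 minutes.
3. Bring all wells to 100 ng/mL cGAMP, about 150 nM. Sample at once and again around 20 hours later.
4. Divide the concentration you expect by the kit's midpoint to choose the dilution. Wells without active ENPP1 should retain most of the spike, so use 100/2.5, or 1:40, for starting, cell-free and fully inhibited samples. Read the uninhibited dog lines and positive control at 1:40, 1:10 and 1:2.
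5. Compute recovery as the 20-hour value over the starting value. The loss attributable to a line is 1 − (its recovery / recovery without cells).
6. Confirm that recovery without cells is almost complete. Support for this approach is limited to one commercial serum, with no established mechanism or half-life, so try another lot if yours fails. Where loss requires cells, rule out residual growth medium and look for rescue by the inhibitor.

Then measure release in the same serum lot, using irradiated and unirradiated cultures with no added cGAMP. Start with minimally diluted samples, because the amount released is unknown. Carry a spiked cell-free well through all 72 hours to check stability over that longer period. For lines that degrade cGAMP, include inhibitor-treated wells so that breakdown is not mistaken for poor release.

If you later sample the dogs themselves, draw blood directly into ENPP1 inhibitor, as cGAMP will not be stable there.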